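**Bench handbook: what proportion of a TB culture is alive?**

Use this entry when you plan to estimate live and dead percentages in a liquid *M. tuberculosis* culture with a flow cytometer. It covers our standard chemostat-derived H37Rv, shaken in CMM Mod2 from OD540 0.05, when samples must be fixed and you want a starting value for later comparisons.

1. Sample within four days, because older cultures accumulate double-positive cells.
2. Give cells fresh calcein violet-AM and Sytox green for one hour at 37°C, protected from light, to reveal esterase activity and membrane damage.
3. Pellet and fix afterwards, so staining reflects unfixed cells. Follow validated local inactivation rules.
4. Gate using unstained, young untreated and heat-killed cells, which locate background, live and dead signals.
5. Expect about 90–95% calcein-only. Blaming the envelope or fixative for much less understates the baseline, so review gates, age, dye freshness and clumping, then repeat the sample.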